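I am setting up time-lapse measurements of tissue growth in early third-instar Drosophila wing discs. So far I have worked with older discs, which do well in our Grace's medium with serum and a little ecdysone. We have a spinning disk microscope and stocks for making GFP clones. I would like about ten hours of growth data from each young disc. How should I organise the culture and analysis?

The main change is to add adenosine deaminase (ADA). Your medium was developed chiefly for older discs, and young ones can slow down in it while looking intact. Extracellular adenosine can inhibit fly cell proliferation, and dissection separates a disc from the larva's supply of enzymes that clear it.

1. Buffer 47 ml of Grace's medium with 5 mM Bis-Tris, bring it to pH 6.6–6.7, and filter it. Add 2.5 ml of fetal bovine serum and 0.5 ml of 100× penicillin-streptomycin.
2. On the imaging day, add 20-hydroxyecdysone to 20 nM and **ADA to 8.3 ng/ml**, using 41.5 µl of a fresh 10 µg/ml dilution. Note the specific activity, since different enzyme and serum lots may require titration. Skip methoprene, which reportedly gives no benefit here.
3. Induce sparse cytosolic GFP clones 12 hours ahead, and dissect at about 72 hours after egg laying.
4. Mount the discs beneath a porous polycarbonate membrane on roughly 50 µm spacers. Collect stacks with 1 µm steps every 10 minutes at 22 °C.
5. Segment clones in three dimensions, because thickening and bending make area misleading. Average three consecutive frames for each hourly volume V.
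6. Calculate ln(V₂/V₁)/(t₂ − t₁) for each hour and plot it against time. One overall average could conceal a stall.

Support for ADA in young discs is qualitative, and neither the best dose nor the size of the benefit is settled. In your first session, place siblings in ADA or vehicle from dissection, then score late volume growth and mitoses. Keep some unimaged to reveal light damage. If growth lasts longer with ADA, the earlier stall depended on the medium. If both groups stall alike, turn to oxygen supply, compression and insulin signalling. Run a pilot before exceeding 12 hours or moving to 25 °C.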